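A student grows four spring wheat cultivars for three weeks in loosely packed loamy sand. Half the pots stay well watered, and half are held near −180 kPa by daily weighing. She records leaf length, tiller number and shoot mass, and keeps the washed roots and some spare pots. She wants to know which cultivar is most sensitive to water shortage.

**Can she simply name the most stunted cultivar?**

No. Drying this far can harden even loose loamy sand from about 0.3 to 1 MPa. Around 0.75 MPa is enough to shorten wheat leaves and remove a quarter to half of the tillers despite ample water. Her ranking may mainly reflect sensitivity to root impedance.

**What can she check now?**

She can probe wet and dry pots with a penetrometer (2 mm, 30° cone) and compare root diameters at equal nitrate supply. Harder soil and thicker roots point to impedance, since water shortage alone tends not to thicken roots.

**How can she test hardness by itself?**

She should grow the cultivars in sand columns standing in nutrient solution, with the water table 30 cm down. Loading a 14 cm surface disc with 17 kg gives roughly 0.75 MPa, against 0.2 under foam dummies. Similar stressed-to-control leaf length ratios and rankings in columns and pots would support impedance, though indirectly. Meanwhile she should report sensitivity to moderate soil drying, with sensitivity to water shortage unproven.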